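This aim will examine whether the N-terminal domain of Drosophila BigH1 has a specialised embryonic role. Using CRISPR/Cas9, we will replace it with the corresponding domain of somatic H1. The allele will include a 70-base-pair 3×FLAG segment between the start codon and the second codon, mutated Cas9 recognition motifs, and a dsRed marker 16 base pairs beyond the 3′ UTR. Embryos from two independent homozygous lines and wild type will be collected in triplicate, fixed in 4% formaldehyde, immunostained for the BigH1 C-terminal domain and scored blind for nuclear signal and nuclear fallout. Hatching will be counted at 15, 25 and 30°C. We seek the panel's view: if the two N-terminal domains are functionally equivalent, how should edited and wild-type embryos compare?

The signal begins with transcription of the edited gene in the mother. A dsRed cassette just beyond the 3′ UTR could alter transcript processing or abundance, and the Cas9 motif changes or FLAG peptide could affect the protein. Such modifications are often tolerated, however, and would need to reduce expression or function substantially to affect hatching.

Translation presents a much larger problem. The ribosome starts at the native ATG and crosses 70 inserted bases, which is 23 codons plus one base. It therefore enters the swapped domain out of frame and will probably soon meet a premature stop. The product would be a short peptide, possibly FLAG-positive, with no H1 N-terminus and no BigH1 globular or C-terminal domain. The transcript may also be lost to nonsense-mediated decay.

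Homozygous mothers consequently deposit no functional chimera, and the zygote cannot supply any. Fixation has no C-terminal epitope to preserve, so the antibody gives only background. Both independent lines would agree because they share the design. Fallout and hatching would then reflect loss of BigH1, with severity at each temperature depending on how well somatic H1 compensates. Even normal hatching would say nothing about the swapped domain.

As specified, edited embryos should lack the nuclear BigH1 staining seen in wild type even if the domains are equivalent, because the allele is effectively a null. The donor sequence should be checked and the insert corrected to a multiple of three, such as 66 or 69 base pairs. Only then would equivalence predict matching staining, fallout and hatching, ideally against an identically tagged and marked BigH1 control.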